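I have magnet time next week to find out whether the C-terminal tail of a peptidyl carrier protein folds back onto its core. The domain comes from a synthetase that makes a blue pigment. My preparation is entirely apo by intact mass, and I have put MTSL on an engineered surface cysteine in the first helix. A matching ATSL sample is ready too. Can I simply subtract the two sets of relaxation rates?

Yes, you can. I would ask for an ascorbate-reduced MTSL reference if the tag were riding on a phosphopantetheine arm, where switching to ATSL can make the arm stick in two persistent states. Apo protein has no arm, and yours is conventional surface labelling.

Make the customary overlay with untagged protein to verify one peak per amide. Then collect amide proton R₂ under identical conditions and compute Γ₂ = R₂(MTSL) − R₂(ATSL). Elevated values in the tail indicate that it approaches the labelled helix at least some of the time.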